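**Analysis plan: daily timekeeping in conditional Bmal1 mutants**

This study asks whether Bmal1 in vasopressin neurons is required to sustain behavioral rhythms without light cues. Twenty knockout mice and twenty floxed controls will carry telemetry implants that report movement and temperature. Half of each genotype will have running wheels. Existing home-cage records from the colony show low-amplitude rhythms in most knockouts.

**Prediction.** We expect weak rhythms to continue in most knockouts housed without wheels. Although wheels yield crisp records in normal mice, we expect only a small minority of knockouts to sustain rhythmic running beyond roughly 10–20 days of darkness. Published findings are mixed, so the analyst must test this expectation in our animals.

**Primary outcome.** Darkness will last 30 days. Each mouse will receive chi-square periodograms for days 1–10 and 21–30, and the outcome will be the proportion rhythmic in the later window, with an exact 95% interval. Early proportions will also be reported. A shorter experiment or a single full-length periodogram could count a vanished rhythm as sustained. Genotype contrasts will share housing, readout and window.

**Quality checks.** Actograms will date any loss. Controls must score as rhythmic over ten days, and mice that scarcely run will be marked unscorable for running.

**Interpretation.** Disrupted running with preserved telemetry rhythms will suggest an output defect. Disruption of every signal will implicate wheel access if restricted to wheel cages, and duration of darkness if found in both housings. Neither would prove that the central clock has stopped.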